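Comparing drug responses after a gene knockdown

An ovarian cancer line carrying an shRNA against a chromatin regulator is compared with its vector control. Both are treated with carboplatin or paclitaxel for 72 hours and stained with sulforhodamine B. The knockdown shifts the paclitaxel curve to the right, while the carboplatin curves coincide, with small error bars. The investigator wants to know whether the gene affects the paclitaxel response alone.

That conclusion requires a longer carboplatin exposure. Curves that coincide at 72 hours can hide substantial resistance, even tenfold or more, probably because damaged cells arrest for days before dying and still take up the stain. Small error bars cannot exclude this bias, and the paclitaxel shift validates the timing only for paclitaxel.

Run 72-hour and 120-hour exposures side by side in at least three independent experiments. Seed about 2,500 to 5,000 cells per well in 96-well plates, checking that untreated cells grow throughout. Add lower doses, since the IC50 usually falls with time. Normalize each line to its own untreated wells at each readout, then calculate IC50(knockdown)/IC50(vector), taking confidence intervals from the per-experiment log ratios. If the ratio changes, check for unequal growth using a plate fixed at dosing, and confirm the difference by colony formation after washout.

Evidence for such masking is confined to one cell line, so your own late plates must settle the matter. Until then, report that no difference was detected at 72 hours and that longer exposures were not tested.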